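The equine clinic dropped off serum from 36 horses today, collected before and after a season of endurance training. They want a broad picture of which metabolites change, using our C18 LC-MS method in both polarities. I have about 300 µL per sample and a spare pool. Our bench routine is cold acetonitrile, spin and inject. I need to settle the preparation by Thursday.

I should acidify before precipitating. Acetonitrile alone can give weaker, noisier peaks, possibly because hydrophobic metabolites go down with their carrier proteins. I'll mix 90 µL of serum with 10 µL of 10% formic acid, giving 1% by volume, hold it briefly on ice, then add 400 µL of cold acetonitrile, chill and spin. Less acid falls short, and acidifying the supernatant recovers nothing. I expect stronger signals in both polarities and better precision mainly in positive mode. Evidence is limited, so I'll first compare five pool replicates each way.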